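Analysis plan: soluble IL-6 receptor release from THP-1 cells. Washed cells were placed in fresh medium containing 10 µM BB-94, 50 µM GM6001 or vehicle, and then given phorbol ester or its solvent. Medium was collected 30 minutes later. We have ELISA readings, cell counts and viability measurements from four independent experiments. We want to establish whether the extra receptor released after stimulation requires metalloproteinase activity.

The natural first analysis is to compare each inhibitor with vehicle, and we will use it. That comparison can mislead when a receptor accumulates over days in unstimulated cultures, where ADAM17-dependent shedding may largely survive both drugs and stable knockdown must decide the matter. Our samples cover 30 minutes of stimulated release, for which these inhibitors are suitable.

1. We will confirm comparable viability and divide each ELISA reading by its cell count.
2. Within each treatment, we will subtract the unstimulated value from the stimulated value to obtain induced release.
3. For each experiment, we will calculate inhibition as 1 − (induced release with drug ÷ induced release with vehicle).
4. We will report the mean and 95% confidence interval for each drug across experiments.

Strong inhibition by both compounds will support a metalloproteinase requirement. Intervals excluding meaningful inhibition will count against it, provided the drug stocks are active. Because both compounds inhibit many metalloproteinases, our conclusion will concern the enzyme class, and this question needs no knockdown.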